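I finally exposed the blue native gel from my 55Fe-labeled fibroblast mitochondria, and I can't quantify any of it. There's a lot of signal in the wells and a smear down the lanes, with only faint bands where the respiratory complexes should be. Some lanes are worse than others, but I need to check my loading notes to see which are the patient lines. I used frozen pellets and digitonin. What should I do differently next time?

My best bet is incomplete solubilization, with aggregates carried into the wells. Use fresh mitochondria if possible, or aliquots snap-frozen in sucrose buffer and thawed once. Measure protein and try 4, 6 and 8 g digitonin per g, for 20 minutes on ice. Spin at 20,000 g for 30 minutes, leave the pellet well alone, and load 50 to 100 µg with Coomassie G-250 at a quarter of the detergent mass. Keep salt low and avoid potassium.

The other likely contributor is iron outside the complexes, in ferritin, precipitates or loosely bound label. Label with desalted 55Fe-transferrin, chase for a few hours in unlabeled medium, and wash the cells with 1 mM EDTA before isolation.

To distinguish these, run the titration on unlabeled material and check by complex I in-gel activity or immunoblot. Smeared complexes mean a preparation problem, while sharp complexes under a radioactive smear mean background iron. Do check your loading notes, because if the worse lanes are the patient lines at equal loading, they may be accumulating iron.

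If digitonin stays messy, dodecyl maltoside at about 2 g per g usually gives sharper individual complexes, at the cost of supercomplexes. Failing that, immunocapture and scintillation count them. For imaging, dry the gel and expose it unwrapped to a tritium-type screen, since 55Fe emissions are easily absorbed.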